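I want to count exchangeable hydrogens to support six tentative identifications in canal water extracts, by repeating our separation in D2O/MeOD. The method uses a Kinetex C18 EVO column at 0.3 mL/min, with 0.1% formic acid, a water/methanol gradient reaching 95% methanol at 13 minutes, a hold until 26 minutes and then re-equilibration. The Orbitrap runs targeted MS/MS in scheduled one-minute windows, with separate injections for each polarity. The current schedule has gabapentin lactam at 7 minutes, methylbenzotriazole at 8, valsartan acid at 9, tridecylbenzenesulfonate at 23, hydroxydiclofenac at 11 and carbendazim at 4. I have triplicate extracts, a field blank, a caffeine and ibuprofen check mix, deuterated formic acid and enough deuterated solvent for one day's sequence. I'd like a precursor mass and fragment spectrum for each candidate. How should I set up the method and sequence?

My existing precursor list would miss most targets, since each exchanged hydrogen adds 1.0063 and positive ions also carry a deuteron. I expect [M+D]+ at 156.135 for gabapentin lactam and 136.084 for methylbenzotriazole (one exchange each), 195.096 for carbendazim and 270.106 for valsartan acid (two each), and 316.044 for hydroxydiclofenac (three). The sulfonate loses its only labile hydrogen on ionization, so its anion stays at 339.200.

Back-exchange from the extracts should be minor, as a few microlitres meet 300 µL of deuterated eluent every minute and the acid is labelled too. Supply also looks adequate, with ten runs of about 35 minutes using roughly 105 mL.

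Retention is less certain. Deuterated solvents could plausibly move it by a few percent. For the five compounds eluting on the gradient, that means perhaps 0.1 to 0.3 minutes, and the rising methanol limits the drift. The sulfonate, however, elutes ten minutes into the hold, where nothing compensates. A 3% shift at 23 minutes is about 0.7 minutes, beyond my half-minute margin, and its isomers broaden the peak further. Caffeine and ibuprofen elute too early to warn me, so I could finish the solvent without ever recording its spectrum.

I will enter the deuterated masses, keep the five positive-mode windows, and target 339.200 in negative mode from 13 minutes to the end of the run, which costs nothing with no competing target. After equilibrating, I will run the check mix (caffeine at 196.094, ibuprofen at 205.123), field blank and three extracts in each polarity, taking precursor masses from a full scan in each cycle.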